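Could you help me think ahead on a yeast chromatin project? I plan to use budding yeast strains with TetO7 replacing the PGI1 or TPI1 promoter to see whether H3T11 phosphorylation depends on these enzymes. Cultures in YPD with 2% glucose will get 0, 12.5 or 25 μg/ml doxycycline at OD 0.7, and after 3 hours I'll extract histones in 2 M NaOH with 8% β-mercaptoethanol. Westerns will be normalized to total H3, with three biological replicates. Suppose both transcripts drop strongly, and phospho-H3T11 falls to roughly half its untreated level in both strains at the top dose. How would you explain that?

Pgi1 converts glucose-6-phosphate to fructose-6-phosphate, and Tpi1 converts dihydroxyacetone phosphate to glyceraldehyde-3-phosphate. Both lie upstream of pyruvate kinase, Pyk1, which can phosphorylate H3T11 using phosphoenolpyruvate. There is therefore a direct metabolic route from either shutoff to the mark, provided the treatment and extraction are not responsible.

Doxycycline is common to both strains, and it can inhibit mitochondrial translation and chelate metals. To explain the result, it would have to halve the mark by itself within three hours. These cultures are mainly fermenting, with respiration repressed and glucose unlikely to run out, and yeast generally tolerates such doses well. The top dose is also only about 50 μM, well below the magnesium available. A side effect of that size is unlikely, and treating the parental strain alongside would confirm this cheaply.

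Sodium hydroxide can remove phosphate from phosphothreonine by β-elimination, with mercaptoethanol adding to the product. However, a brief, cold extraction should cause limited loss, and equally timed samples should lose the same fraction. That would weaken every phospho-H3 band without creating a twofold difference that follows the dose.

The enzymes will also decline more slowly than their transcripts, since they are abundant and stable. Three hours allows roughly two doublings, leaving perhaps a quarter to a half of the protein. Glycolysis is therefore likely to be restricted only partly, which is compatible with a partial loss of the mark.

The likeliest explanation is that normal H3T11 phosphorylation depends on both enzymes through their role in glycolysis. Their depletion would reduce the supply of phosphoenolpyruvate to Pyk1 or otherwise disturb glucose-dependent signalling to the mark, while normalization to H3 excludes simple histone loss. The dependence is indirect, and establishing Pyk1 as the link would require metabolite measurements or a separate perturbation of that kinase.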